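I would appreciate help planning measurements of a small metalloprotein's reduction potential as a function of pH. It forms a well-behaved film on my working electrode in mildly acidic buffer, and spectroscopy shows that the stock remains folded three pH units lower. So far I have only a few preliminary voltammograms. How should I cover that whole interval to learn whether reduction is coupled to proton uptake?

Bring every film back to the starting buffer after its acid measurement, and see how much signal returns. Folding in solution does not guarantee survival on an electrode, where acid can cause lasting inactivation. Structural change in the adsorbed protein is the probable cause, though it is unproven and some proteins escape it.

Secure your core dataset in the mild buffer before trying anything harsher. Then descend in small increments, preparing a new film each time. Express the baseline-corrected peak area on return as a fraction of the original area. A control taken through matching exchanges without a pH change shows how much loss is due to handling.

Fit proton coupling only over the interval where waves remain clear and recover as well as the control's. A remnant of a collapsed wave gives no trustworthy potential, and an unrecovered film should be replaced.

Should the signal disappear, repeat beneath a dialysis membrane and with added salt, to test for escape and reversible electrostatic effects. Surface infrared can confirm whether protein remains. Redetermine the interval whenever you change protein or electrode coating.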